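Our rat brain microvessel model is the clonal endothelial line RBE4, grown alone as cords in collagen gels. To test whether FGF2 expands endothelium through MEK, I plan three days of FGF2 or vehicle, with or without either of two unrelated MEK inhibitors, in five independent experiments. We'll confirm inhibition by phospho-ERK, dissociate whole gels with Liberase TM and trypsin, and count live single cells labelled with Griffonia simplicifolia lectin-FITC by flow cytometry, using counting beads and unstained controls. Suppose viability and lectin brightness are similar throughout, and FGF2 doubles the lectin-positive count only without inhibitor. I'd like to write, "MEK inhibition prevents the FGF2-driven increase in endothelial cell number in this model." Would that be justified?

The proposed sentence rests on lectin-positive events standing in for endothelial cell number, so I would first ask what else could be counted. In brain tissue, Griffonia lectin also labels microglia and macrophages, which would make an increase ambiguous. These gels contain only a clonal endothelial line, however, so there is no second population to mistake for it. Treatment might instead move cells across the positive gate by altering their surface sugars, or the enzymes might strip the label's binding sites, but similar brightness throughout, judged against unstained controls, answers both concerns.

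Recovery deserves more thought, because cells in cords must be released before they can be counted. Digesting whole gels removes any sampling bias from differences in invasion or cord distribution, and beads correct for the volume acquired. Beads do not correct for clumps, but Liberase attacks the collagen and trypsin the cell contacts, with no myelin or mature vessel wall to resist them. For recovery alone to produce a doubling, at least half the cells in every other arm would have to be lost, repeatedly across five experiments. That would be a gross failure of a digestion well suited to this material, and similar viability gives no sign of selective damage.

Next, the inhibitors might simply kill cells and so conceal an FGF2 response. The viability result argues against overt toxicity, and although it could miss cells that died and disintegrated earlier, the inhibitor-only arms let the FGF2 effect be judged against the appropriate baseline. An off-target explanation would require two unrelated compounds to share the same unintended action, while phospho-ERK confirms the intended one.

Finally, a count cannot separate increased division from improved survival, nor show whether MEK carries the FGF2 signal or is merely required for the response. The sentence claims neither. It speaks of cell number, describes what inhibition does, and confines itself to this model, so proliferation assays or further identity markers would add nothing it needs.

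If the results come out as described, with the FGF2 effect consistently lost under each inhibitor across the five experiments, the statement is justified. I would proceed as planned and keep the wording.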